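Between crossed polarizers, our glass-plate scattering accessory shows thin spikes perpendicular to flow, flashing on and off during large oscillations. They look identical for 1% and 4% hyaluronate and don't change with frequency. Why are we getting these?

My best bet is an optical artifact from the glass plates, which can throw streaks even between crossed polarizers. Scattering from hyaluronate itself should change considerably between 1% and 4%, and with frequency, because the relaxation time and stress are so different.

- The likeliest cause is dust, scratches or dried polymer on the moving plate. Marks running along the flow scatter perpendicular to it, and flash whenever the swing carries them through the beam. Soak the plates in warm water before using alcohol, which precipitates hyaluronate, and start from a different plate angle or replace scratched glass.
- The meniscus or trapped air entering the beam comes next. Large oscillations can distort the rim or pull in bubbles, and these interfaces throw bright streaks with enough polarization change to pass the analyzer. Centrifuge the solution to remove bubbles, trim carefully, reduce the gap to about 0.5 mm and move the beam inward if possible.
- Stressed glass can also let light through periodically, lighting up existing streaks or saturating the camera so that it blooms. Ease any overtight mounting, recross the polarizers with the plates in place and shorten the exposure.

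The quickest test is to run empty plates at the same angular amplitude, followed by glycerol, keeping the beam position, polarizers, exposure and gain unchanged. Repeat at several rotations of the lower plate, and preferably the upper one too, since a single blank can miss the offending patch of glass. Spikes with empty plates point to the glass or optics, while spikes that need liquid point to the edge or bubbles. Glycerol won't reproduce an elastic edge instability, so also film the rim with hyaluronate loaded. To check for blooming, rotate the camera: blooming stays aligned with the pixel columns.

If all the blanks are clean, the rim stays smooth and there are no bubbles, flow birefringence may be letting the main beam through twice per cycle and illuminating a fixed flaw. Aligning the polarizer exactly with the local flow should suppress that. In existing data, mask confirmed artifacts with the same sectors in every image before any azimuthal analysis, since subtracting one blank won't remove spikes that vary with plate angle. Check that the torque stayed steady from cycle to cycle before trusting the rheology.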